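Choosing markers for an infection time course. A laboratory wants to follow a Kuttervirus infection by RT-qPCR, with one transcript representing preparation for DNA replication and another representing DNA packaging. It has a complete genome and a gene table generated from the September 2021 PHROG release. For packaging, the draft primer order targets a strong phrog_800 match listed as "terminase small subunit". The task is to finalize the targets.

A marker represents a process only if its gene has been identified correctly, so verify the function before ordering primers. Even a perfect family match inherits any mistake in the family's name.

First search the whole table for terminases. Kuttervirus has an adjacent small and large pair far from phrog_800, so the small subunit appears twice. Next compare the candidates' profiles with pdb70, considering hits with probability above 80% and E-value below 1e-3 that span more than a small domain. The phrog_800 protein matches deoxynucleoside kinases. Finally, read its neighbors, which include thymidylate synthase and other nucleotide metabolism genes.

These agreeing clues override the label. Enter "putative deoxynucleoside kinase", keeping the old name, release and evidence in a note. Such an enzyme would act before and during replication, so using its transcript could make packaging genes seem to switch on too early.

Take the packaging marker from the adjacent terminase pair, and use thymidylate synthase for precursor supply. The kinase's activity and timing remain inferred, although adding it as a separate target would show when it is transcribed.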